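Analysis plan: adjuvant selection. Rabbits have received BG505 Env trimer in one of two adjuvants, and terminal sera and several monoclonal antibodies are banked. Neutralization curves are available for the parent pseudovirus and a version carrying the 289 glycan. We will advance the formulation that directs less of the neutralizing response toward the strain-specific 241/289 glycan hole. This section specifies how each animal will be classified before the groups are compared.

The customary analysis counts any loss against the 289 knock-in (P291S) as a hole response. That mutation also blocks C3/V4 antibodies, so it could make us reject the wrong adjuvant. We will classify animals by their pattern across a panel.

1. We will run the parent beside separate S241N, P291S and T465N knock-ins, individual removals of glycans 339, 363 and 392, and changes at 357–360 and 396. For scarce sera, all three knock-ins, 339 and 357–360 take priority.
2. Known hole antibodies should neutralize most C3/V4 mutants. A broadly neutralizing control will reveal global sensitivity shifts.
3. Relative activity is 100 × mutant ID50 / parent ID50, or 100 × parent IC50 / mutant IC50 for monoclonals. Values below 50% count as losses, with a lower cutoff if replicates vary nearly twofold.
4. We will assign patterns as follows.
   - S241N loss with C3/V4 mutants largely tolerated supports the hole, subject to excluding fusion-peptide antibodies by footprint.
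   - Loss at 357–360 or 396 alone is "C3-region."
   - C3-region loss with 339/392 dependence and S241N tolerated supports guinea pig-type C3/V4, even with P291S escape. Glycan independence does not exclude this region.
   - C3-region and T465N losses with both other knock-ins tolerated support C3/465. T465N also affects some V1 and interface antibodies, and its power to exclude C3/V4 is unproven.
   - Losses on both S241N and C3/V4 mutants are scored separately as possible multiple responses.
   - Isolated P291S loss is "P291S-sensitive, epitope unresolved."
5. We will verify glycan dependence by separately mutating the asparagine and the serine or threonine, and test whether transplanted residues sensitize a related resistant strain. Negative-stain Fab footprints will be compared with references, with two-way Fab competition serving only as support.

Only supported hole responses will count toward the endpoint. Evidence on how often P291S misleads is thin, so we will also report where the two classifications disagree.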